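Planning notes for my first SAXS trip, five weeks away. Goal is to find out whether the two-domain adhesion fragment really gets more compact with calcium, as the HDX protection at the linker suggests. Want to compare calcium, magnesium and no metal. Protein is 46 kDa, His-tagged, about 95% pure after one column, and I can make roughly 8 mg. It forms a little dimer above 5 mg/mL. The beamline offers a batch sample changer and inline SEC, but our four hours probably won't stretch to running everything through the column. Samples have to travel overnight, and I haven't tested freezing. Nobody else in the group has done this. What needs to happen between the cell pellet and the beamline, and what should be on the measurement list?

I'll polish by SEC at home, ship unfrozen, and run mostly batch, saving inline SEC for calcium versus no metal. Even a little dimer could hide or mimic the change.

1. This week, I'll ask the beamline scientist about volumes, run times, shipping and safety paperwork, and predict Rg for compact and extended models to see whether the difference is measurable.
2. In weeks two and three, I'll do a pilot prep and check each condition by SEC and DLS after four days at 4 °C and after flash freezing. I'll cleave the tag if that's easy, since it adds a floppy tail.
3. In the final week, I'll run nickel, strip metals with EDTA, then run Superdex 200 in 20 mM HEPES pH 7.5, 150 mM NaCl and 2% glycerol, keeping only monomer. Phosphate would precipitate calcium.
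4. I'll concentrate to 4 mg/mL, split three ways, and dialyse overnight against that buffer with 2 mM calcium chloride, 2 mM magnesium chloride plus 0.5 mM EGTA, or 1 mM EDTA, using more metal if the HDX did. Allowing for losses, that leaves about 1.5 mg each.
5. I'll ship on cold packs with 50 mL of each actual dialysate for blanks and dilutions, because buffer mismatch ruins subtraction. I'll also pack SEC buffers, plus frozen backups if they passed.
6. On arrival, I'll spin for ten minutes at 16,000 g and remeasure A280.

The measurement list, in order, is:

1. I'll start with a BSA standard.
2. Each condition follows at 1, 2 and 4 mg/mL, roughly 50 µL each, bracketed by blanks (about 90 minutes). I'll check Guinier plots and radiation damage immediately.
3. Calcium and EDTA samples then go through inline SEC, with magnesium if equilibration leaves time. If batch shows aggregation, SEC takes priority.

I'll believe compaction if Rg falls and P(r) shifts to shorter distances at unchanged molecular mass. Identical curves would suggest that calcium only stabilizes the linker locally.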